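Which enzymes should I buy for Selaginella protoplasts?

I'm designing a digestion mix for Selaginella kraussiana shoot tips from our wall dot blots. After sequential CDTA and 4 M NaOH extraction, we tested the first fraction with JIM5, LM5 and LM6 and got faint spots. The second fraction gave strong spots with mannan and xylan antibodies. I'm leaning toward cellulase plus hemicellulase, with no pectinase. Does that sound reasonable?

Blot your NaOH fraction with JIM5, LM19, LM5 and LM6 before you rule out pectinase. CDTA releases pectin well from most land plants, but spikemoss pectin epitopes mostly come out in alkali. Your faint spots could lead you to leave a substantial wall component undigested.

Do include JIM5. Its preference for partly esterified homogalacturonan does not necessarily stop it binding after 4 M NaOH. Results vary between labs, which is why you also want LM19 for the unesterified form.

The pattern is best established in just one spikemoss, so run your two fractions side by side. Load equivalent amounts of starting wall, choose unsaturated dots, and divide each NaOH signal by the sum of the CDTA and NaOH signals. To confirm homogalacturonan, check that increasing polygalacturonase pretreatment reduces binding relative to buffer alone.

If it does, include pectinase in your trial digestions and titrate it, since blot intensity cannot set a dose. If both fractions stay faint, label sections and measure sugars in the starting walls, fractions and pellet before deciding pectin is scarce.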